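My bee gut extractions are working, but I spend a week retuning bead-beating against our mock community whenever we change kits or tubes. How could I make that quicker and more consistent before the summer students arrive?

Replace the open-ended tuning with a fixed acceptance test, and retune only when a new kit or tube fails it.

1. Keep the lysis step constant. Buy one type of prefilled bead tube separately, enough for the season, and feed the lysate into whichever kit you use. Fix the buffer volume, tissue amount, speed and holder loading, since all affect lysis.

2. Set pass limits from your previous good runs. Use DNA yield and the ratio of tough to easily lysed mock members. Aim to match your established result, because chasing the supplier's exact proportions can mean trying to fix PCR bias or a quirk of the mock with beads. ATCC's 20-strain cell mix, for example, can give far too much Bacillus even with good kits. If every kit badly skews your mock the same way, try another supplier's, and set your limits on that one if it comes out close to expected.

3. Freeze single-use aliquots of the mock and a pooled bee gut homogenate. The pool shows the effects of pollen, tissue and inhibitors that the mock misses.

4. At each change, extract both in triplicate at your current setting, alongside the old kit or tubes. If they pass, stop there.

5. If they fail, run one time series at half, one and two times your usual duration, in duplicate at a fixed speed. Keep bursts and cooling rests consistent, and choose the shortest time that passes comfortably. If none does, suspect the buffer chemistry or bead type before trying more times.

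6. Read the result by qPCR if waiting for sequencing is what takes the week. Assays for one tough Gram-positive and one Gram-negative in the mock give a same-day ratio. Establish its range using saved DNA from good runs, then confirm on your next routine sequencing run. Without qPCR, mock yield and a gel give a rough screen, but gut yield is a poor guide because much of it is bee DNA.

For the summer, the simplest protection is to order all the kits and tubes now, from single lots. Give the students a one-page protocol with a photograph of the loaded holder, and have each pass the same test, with a blank, before handling real specimens.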